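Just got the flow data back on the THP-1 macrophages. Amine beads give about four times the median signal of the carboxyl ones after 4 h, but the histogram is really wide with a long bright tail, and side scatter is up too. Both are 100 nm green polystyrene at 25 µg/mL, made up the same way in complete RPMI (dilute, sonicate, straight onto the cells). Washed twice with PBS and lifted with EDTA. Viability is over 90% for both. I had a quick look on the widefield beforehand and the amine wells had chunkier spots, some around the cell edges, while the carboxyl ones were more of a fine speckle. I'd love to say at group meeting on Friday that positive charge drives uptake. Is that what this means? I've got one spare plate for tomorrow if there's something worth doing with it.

Not yet. My best bet is that the amine beads are aggregating in the medium, then settling onto the cells and sticking. That would explain the chunky spots, bright tail and raised side scatter. Your sonication may be responsible, since in serum-containing medium it can clump amine beads at settings that suit carboxyl ones. Charge may still help, but you can't yet separate it from a larger delivered dose, surface binding or brighter beads.

Here is what I'd do tomorrow:

- Split each bead suspension in complete RPMI, sonicating half and only vortexing the rest. Run DLS at 0 and 4 h, or look for clumps in cell-free wells. Compare the two beads' fluorescence at equal mass too, since dye loading can differ.
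- On the cells, compare your usual preparation with fresh, vortex-only beads. If those also clump, try beads sonicated in water, added to an equal volume of FBS while vortexing, then diluted into medium. Protein can then coat them before much clumping occurs. Match final serum throughout.
- Read each sample, including untreated cells, before and immediately after adding about 0.1% trypan blue. A drop indicates surface beads, although dye inside polystyrene may quench incompletely, so check on beads alone. A confocal stack with a membrane stain is the fallback.

If the gap survives good dispersion, brightness correction and exclusion of surface signal, you can say surface chemistry affects uptake. Attributing that to charge takes more, since both beads usually turn negative in serum.

For Friday, you can safely say, "Amine beads give fourfold higher cell-associated fluorescence, and I'm testing how much is internalised."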